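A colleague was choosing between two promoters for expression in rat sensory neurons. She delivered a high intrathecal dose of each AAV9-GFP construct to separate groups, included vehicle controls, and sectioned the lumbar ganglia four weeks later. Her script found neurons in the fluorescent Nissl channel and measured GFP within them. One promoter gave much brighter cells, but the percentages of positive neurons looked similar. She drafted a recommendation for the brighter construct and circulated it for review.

The recommendation should wait, because the script can only count neurons that retain their Nissl stain. In mice given high intrathecal doses, intensely GFP-positive neurons can lack that stain, and satellite cell nodules can replace neurons. If rats respond similarly, the brighter construct could be both undercounted and more damaging. That needs checking in her own sections.

1. Code the slides, hide GFP, and retain Nissl outlines that contain a visible nucleus. Call their number N.
2. Lay those outlines over unsaturated GFP images. Add any missed cell with a neuron's size and shape and an identifiable nucleus, tagging it Nissl-negative. Keep uncertain profiles in a separate tally. This is the main omission from her count.
3. Derive a single GFP cutoff from identically processed vehicle tissue. Let P be the positives among the original outlines and A the positives among the additions.
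4. Give 100 × (P + A)/(N + A) beside 100 × P/N for every rat. The adjustment rests on reasoning and has not been validated. It may be modest, since missing a tenth of the positives turns a true 75% into about 73%.
5. Use DAPI and another neuronal marker to seek neurons with neither signal, remembering that injury may weaken that marker too. Log tight clusters of small nuclei separately from neurons.
6. Score neighboring hematoxylin and eosin sections blind, from no lesions, through extra mononuclear cells, to nodules replacing one or several neurons.
7. Compare neurons per section and size distributions with the control rats. Similar values argue against extensive loss, although measuring loss takes stereology.

The lesion scores could affect her choice more than the revised percentages do. Where lesions occur, her figures describe only surviving neurons. If the tissue is healthy and almost nothing is added, her original counts stand.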